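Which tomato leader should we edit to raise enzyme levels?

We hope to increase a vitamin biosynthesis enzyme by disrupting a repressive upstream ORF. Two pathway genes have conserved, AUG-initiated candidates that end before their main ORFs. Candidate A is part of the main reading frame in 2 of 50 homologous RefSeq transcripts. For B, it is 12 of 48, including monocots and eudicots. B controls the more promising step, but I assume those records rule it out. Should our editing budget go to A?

Compare B's fused fraction with known regulators before choosing. Its 12/48 is 0.25, under the 0.3 cutoff that keeps established plant regulatory families. Real regulators can reach that level across distant species through alternative splicing, so you might be abandoning your better target.

B remains unsettled, since only one known family supports that borderline range. Assay both leaders against frameshifted versions retaining their starts and stops, measuring normalized activity per reporter mRNA. Before editing B, check tomato's own isoforms, because the edit could also alter a fused enzyme.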